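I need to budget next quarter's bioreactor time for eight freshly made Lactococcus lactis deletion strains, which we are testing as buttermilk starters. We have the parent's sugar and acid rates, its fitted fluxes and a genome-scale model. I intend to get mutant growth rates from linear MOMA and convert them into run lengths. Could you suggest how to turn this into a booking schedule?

Change the growth calculation before booking anything. MOMA penalizes reactions more when they happen to be written with smaller coefficients, so notation alone can make a viable starter look dead.

Instead, make all reactions one-way by splitting reversible ones, and compute every internal metabolite's total production as summed coefficient-times-flux terms, where scaling cancels. For each knockout, find the feasible steady state minimizing the summed absolute changes in production from the parent. Its biomass flux μ gives an exponential growth time of ln(final/initial biomass)/μ. Add lag and turnaround, and confirm with small cultures.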